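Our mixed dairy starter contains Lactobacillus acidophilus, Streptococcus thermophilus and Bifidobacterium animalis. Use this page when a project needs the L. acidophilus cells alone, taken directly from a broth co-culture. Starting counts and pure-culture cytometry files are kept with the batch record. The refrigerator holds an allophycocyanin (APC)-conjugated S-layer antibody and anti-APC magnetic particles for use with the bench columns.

The essential step is trypsin digestion between bead binding and the column. Without it, starter partners adhering to the target can survive washing and be collected despite a specific antibody.

1. Tag the target with antibody for 15 minutes at room temperature, then wash (13,000 × g, 5 minutes).
2. Magnetise it with 10 µL particles in 100 µL PBS containing 2 mM EDTA and 3% heat-inactivated fetal bovine serum (15 minutes, 4 °C).
3. Rewash in separation buffer and drain thoroughly, because serum blocks trypsin.
4. **Add about 500 µL of 0.25% trypsin-EDTA, resuspend and leave for 15 minutes at 37 °C.** Partners can detach while fluorescence and capture persist.
5. Run through a conditioned column on the magnet, saving the flow-through. Three washes remove the released partners.
6. Collect the target off the magnet in 500 µL buffer.
7. Verify by plating and sequencing, since mixed clumps look positive by cytometry.

Experience across strains is lacking, so qualify each against an undigested portion, using microscopy and cytometry of both fractions. Reduce digestion time if recovery falls.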